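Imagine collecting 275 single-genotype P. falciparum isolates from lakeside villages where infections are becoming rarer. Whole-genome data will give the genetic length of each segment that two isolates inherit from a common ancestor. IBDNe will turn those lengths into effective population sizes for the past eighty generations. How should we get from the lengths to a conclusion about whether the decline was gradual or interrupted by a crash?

Test the pipeline on a smooth simulated decline, with and without segments younger than 1.5 generations, before interpreting any dip.

Two genomes with an ancestor g generations back are separated by 2g meioses. Each averages one crossover per 100 cM, so segments average 100/(2g) cM, ignoring chromosome ends.

At g = 20, where false dips often appear, this gives 2.5 cM, which suggests raising the cutoff to 4 cM. But g = 1 gives about 50 cM, so immediate relatives' segments pass easily. In simulated declines, these cause part of the dip, and removing them greatly reduces it. That finding doesn't follow from the formula, and results differ among labs, so verify it locally.

The test must therefore select by age, which requires saved genealogies. Match the villages' sampling, markers and recombination rate. Remove the young true segments and calls overlapping them in the same pair, fitting both sets before and after.

Improvement makes relatives a possible cause in the villages, where segment ages are unknown. Report the general decline, and claim a crash only with independent evidence.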